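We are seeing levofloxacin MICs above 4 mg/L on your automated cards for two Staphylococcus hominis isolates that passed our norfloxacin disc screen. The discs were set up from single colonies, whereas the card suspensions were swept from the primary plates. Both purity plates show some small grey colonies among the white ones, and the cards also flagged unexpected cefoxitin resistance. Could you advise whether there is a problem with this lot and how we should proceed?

Mixed cultures are much more likely than a faulty lot. The sweeps probably picked up a second, resistant organism that the single colonies missed, explaining both the levofloxacin and cefoxitin results.

Please hold both reports, subculture the white and grey colonies separately, and identify each. Then repeat the card and the norfloxacin and cefoxitin discs from one suspension of each pure culture. The grey colonies could be another staphylococcus, an enterococcus or a resistant variant, so assess their clinical significance before dismissing them. If treatment is waiting, tell the clinician that resistance remains possible.

If pure cultures still disagree, run the card's recommended control strains and send us the lot number, instrument reports and isolates. Broth microdilution and mecA PCR would then settle the results.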